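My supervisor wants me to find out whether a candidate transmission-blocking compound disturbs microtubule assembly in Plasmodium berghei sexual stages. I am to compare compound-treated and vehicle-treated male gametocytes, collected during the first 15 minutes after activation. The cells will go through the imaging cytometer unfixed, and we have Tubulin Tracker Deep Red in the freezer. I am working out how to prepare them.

Most people would simply add the dye to intact cells, and here I agree. Poor entry affects day-old ookinetes, which stay largely dark unless briefly permeabilized with lysophosphatidylcholine. Mine are activating males, a stage that stains directly, so I will skip that treatment.

I will use the probe at 1:2000, handle both groups identically and compare their microtubule patterns. Since labs have had mixed results with this stain, I will confirm that my vehicle controls label clearly before attributing any difference to the compound.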